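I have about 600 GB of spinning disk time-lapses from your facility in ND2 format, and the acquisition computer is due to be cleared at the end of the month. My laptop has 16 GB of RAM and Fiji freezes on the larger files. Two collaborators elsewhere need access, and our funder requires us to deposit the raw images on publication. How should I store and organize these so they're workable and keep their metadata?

Keep the untouched ND2 files as your master copy, since they hold the acquisition metadata, and get them onto backed-up institutional storage this week. Make a second copy on a 2 TB external SSD to work from. Transfer with rsync or Robocopy, compare checksums against the originals, and open a few files before the computer is cleared. Avoid FAT32 drives, which can't hold files over 4 GB.

Use one folder per experiment, named by date and sample, with separate raw and analysis subfolders, and make the raw ones read-only. Keep a spreadsheet with a row per file giving cell line, treatment, replicate, channels, objective, pixel size, z-step and frame interval. Fill it in now, because the biological details aren't in the ND2, and save the acquisition settings from that computer too.

Fiji is probably freezing because it's loading whole files into memory. Use the Bio-Formats Importer, tick "Use virtual stack", and open one position at a time. Set Fiji's memory limit to about 11 GB, and duplicate only the region and frames you need for processing. Check the calibration and actual timestamps against NIS-Elements for one file. If that's still too slow, convert working copies to OME-Zarr with bioformats2raw and view them in napari, or run the analysis on a facility workstation. Avoid plain TIFF exports as your archive, because they can lose metadata.

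For the collaborators, OMERO is best if your institution runs it and allows outside accounts, since they can browse without downloading. If they need the files for their own analysis, give them read-only access through Globus or your institution's sharing service.

For publication, I'd use the BioImage Archive, which is free, accepts ND2 files and handles datasets of this size, whereas Zenodo's standard limit is too small. Base your spreadsheet on its REMBI metadata guidelines, and start uploading a few weeks before submission. You can keep the data private until the paper appears.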